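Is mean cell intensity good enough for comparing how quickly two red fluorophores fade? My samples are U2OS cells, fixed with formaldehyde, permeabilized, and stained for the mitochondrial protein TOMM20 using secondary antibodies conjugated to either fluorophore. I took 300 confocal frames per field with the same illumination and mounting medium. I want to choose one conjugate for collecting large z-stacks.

Yes, that will work. Cell averages become misleading in live imaging, when light-damaged mitochondria release a dye that then collects in the endoplasmic reticulum and still contributes signal. Your cells are fixed, and the fluorophores are attached to antibodies bound to a crosslinked target. The label stays where you put it, so fading across the cell reflects fading of your stain. There is no need to segment mitochondria frame by frame.

Draw one outline around each cell and another over a nearby empty area. For each frame n, measure the cell mean C and the background mean B, and calculate [C(n) − B(n)]/[C(1) − B(1)]. Plot that against frame number for several cells per conjugate, showing the spread. Report how many frames it takes to lose 20% and the fraction left at frame 300.

As with any bleaching measurement, make sure the first frames are unsaturated and the focus holds. Then choose the slower-fading conjugate, provided it is bright enough for your stacks. The answer applies to the mounting medium and illumination you used.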